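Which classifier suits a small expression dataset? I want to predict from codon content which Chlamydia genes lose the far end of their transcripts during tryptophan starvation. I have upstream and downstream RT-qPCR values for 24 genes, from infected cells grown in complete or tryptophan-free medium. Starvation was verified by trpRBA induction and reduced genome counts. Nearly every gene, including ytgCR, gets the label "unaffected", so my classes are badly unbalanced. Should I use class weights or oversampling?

The telling detail is that ytgCR is labeled unaffected. That gene loses downstream signal under indolmycin or interferon-gamma, yet can stay flat in tryptophan-free medium despite persistence and roughly 100-fold trpRBA induction. Your other negatives may therefore be false, and reweighting cannot repair wrong labels.

Regenerate them before modeling. Apply 120 µM indolmycin in tryptophan-free medium, starting with the HeLa window of 8 to 28 hours after infection. Include complete medium and tryptophan-free medium plus vehicle, and confirm with interferon-gamma titrated for your cells. Accept a batch only if a polarity control responds: look for ytgD:ytgA below its complete-medium value, and check ytgCR itself. Then calculate 2^(Ct5′ − Ct3′) across each gene's tryptophan codons, relative to controls, with groEL_1 as a tryptophan-free comparison.

Keep the present labels as "no polarity detected under medium-only limitation". The treatment difference has little support beyond ytgCR in serovar L2, so see how many labels actually change. Some negatives will probably survive, since even three consecutive tryptophan codons do not guarantee a response.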